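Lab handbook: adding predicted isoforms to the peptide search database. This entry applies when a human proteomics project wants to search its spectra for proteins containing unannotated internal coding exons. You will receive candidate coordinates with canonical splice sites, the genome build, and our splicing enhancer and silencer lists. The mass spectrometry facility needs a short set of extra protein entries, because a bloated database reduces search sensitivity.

1. Retrieve each candidate with 100 intronic bases per side, omitting splice signals. Counting inside candidates alone admits false exons from regions that look favorable throughout.
2. For each list, measure the motif-covered fraction of the candidate (De) and pooled flanks (Di), so that different lengths are comparable.
3. Compute (De − Di) / max(De, Di), because genuine exons usually differ from their neighborhood and pseudo-exons usually do not.
4. Translate candidates with the most positive enhancer and most negative silencer values first, since they are likelier to reach mature mRNA.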